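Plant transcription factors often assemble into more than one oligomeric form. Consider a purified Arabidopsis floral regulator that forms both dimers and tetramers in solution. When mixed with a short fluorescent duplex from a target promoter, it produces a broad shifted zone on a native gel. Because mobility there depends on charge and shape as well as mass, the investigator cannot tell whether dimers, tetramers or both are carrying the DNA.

An oligomer bound to a short duplex may, once fixed, keep it through SDS electrophoresis, although glutaraldehyde reacts little with the DNA itself. One gel then reports size and DNA content.

Titrate fresh glutaraldehyde from 0.01% to 0.5% on preformed complexes, fixing for 20 minutes, and choose a low dose that preserves the oligomers. Run unheated samples in SDS at 4°C, image the fluorescence and overlay a protein stain.

The evidence comes from human and mouse p53, so compare fixed, unfixed and probe-only lanes. Only the first should show fluorescent oligomers.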